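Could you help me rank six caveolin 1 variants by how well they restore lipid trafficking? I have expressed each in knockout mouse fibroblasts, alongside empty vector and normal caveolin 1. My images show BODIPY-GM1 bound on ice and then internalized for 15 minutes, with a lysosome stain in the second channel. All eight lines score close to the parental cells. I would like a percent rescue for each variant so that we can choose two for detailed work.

Caveolae bud slowly, so a 15-minute image probably reflects mostly other entry routes. Missorting in their absence emerges after hours of lipid excess. Your empty vector already looks normal, which leaves no defect for a variant to rescue.

Establish that defect first. Keep 5 µM albumin-complexed BODIPY-GM1 on parental, empty-vector and normal caveolin 1 cells for 3 hours at 37 °C. Wash and chase for 1 hour without probe, adding 20 nM LysoTracker Deep Red near the end. Image live, and calculate each cell's lysosomal fraction, F, as background-corrected BODIPY intensity within the LysoTracker mask divided by whole-cell intensity.

Empty vector should score high, and normal caveolin 1 should bring F toward the parental value. Findings vary among laboratories and the evidence is largely qualitative, so confirm this gap in several clones before ranking anything.

Then load the variants identically, at comparable expression, and calculate:

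Percent rescue = 100 × (F of empty vector − F of variant) / (F of empty vector − F of normal caveolin 1).

Keep your existing images as the early-trafficking control, where the lines should agree.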